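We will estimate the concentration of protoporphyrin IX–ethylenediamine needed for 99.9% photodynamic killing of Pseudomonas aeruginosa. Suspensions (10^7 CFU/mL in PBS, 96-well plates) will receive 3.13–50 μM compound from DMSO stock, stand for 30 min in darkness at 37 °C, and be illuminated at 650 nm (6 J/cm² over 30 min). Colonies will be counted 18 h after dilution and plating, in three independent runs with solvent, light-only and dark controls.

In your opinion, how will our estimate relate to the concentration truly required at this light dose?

Protoporphyrin IX derivatives photobleach, because the singlet oxygen they generate also attacks the porphyrin. Less intact compound may therefore remain at the end of illumination than was added. The loss is probably modest here, since 6 J/cm² is a small dose and these porphyrins absorb weakly at 650 nm.

Even substantial bleaching would not bias this estimate, however. The quantity sought is the starting concentration that gives 99.9% killing under this exposure, and anyone applying the same treatment would incur the same loss. Bleaching would matter for calculating potency per intact molecule or extrapolating to much larger light doses, neither of which is proposed.

Your estimate should therefore match the concentration truly required under these conditions, within counting variation and the spacing of the series. The solvent, light-only and dark controls will show whether the killing needs both compound and light. Report the lowest concentration that consistently lowers counts from 10⁷ to 10⁴ CFU/mL or fewer, with the threshold lying between that and the next lower concentration tested.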